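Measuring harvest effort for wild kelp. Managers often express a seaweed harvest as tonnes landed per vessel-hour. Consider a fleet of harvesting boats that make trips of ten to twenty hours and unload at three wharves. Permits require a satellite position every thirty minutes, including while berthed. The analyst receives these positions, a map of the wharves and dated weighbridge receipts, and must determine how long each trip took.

A permit condition does not guarantee a complete track. When a transmitter is silent throughout unloading, splitting at wharf polygons counts two trips and the intervening stop as one. Labelling the gap does not separate them.

The analyst therefore first maps the gaps and removes impossible speeds. Where gaps near wharves are appreciable, each wharf receives a zone small enough to exclude kelp beds and passing traffic. Hidden visits are then sought with

spare time = gap − (d1 + d2)/v,

where d1 and d2 are distances from the wharf before and after the silence, and v is transit speed. A track is divided when it ends inbound, resumes outbound and leaves time for a stop. Thresholds are local and must be tuned on known trips. Receipts matched by boat, date and harvest area corroborate the visit, provided the wharf was reachable.

For small zones, arrival is the last report's time plus d1/v, and departure is the next report's time minus d2/v. Large zones use mean gap-free transit times by wharf and direction. Unusually long trips should be inspected afterwards.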